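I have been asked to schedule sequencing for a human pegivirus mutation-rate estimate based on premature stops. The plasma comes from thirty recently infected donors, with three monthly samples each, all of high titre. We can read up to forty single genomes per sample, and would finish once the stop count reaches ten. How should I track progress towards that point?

Running short of template is no concern at these titres. What gives me pause is a finishing rule based on a running total from populations that we keep revisiting. If a mutant reproduces, its offspring raise the total without telling me about any further mutation.

I would like to assume that stops leave no offspring, but in hepatitis C they can persist, probably sustained by intact genomes sharing their cell. I don't know that pegivirus does this. If it does, we could finish early, with an inflated rate and fewer events than we think. The same stop in successive months, with the same linked changes, would point that way.

So I will keep one cumulative ledger per donor. Each batch gets screened first for APOBEC3-like G-to-A changes at tryptophan codons. Any editing targets go in a separate ledger with their own rate, where repeats merge only on evidence of descent.

Any other stop advances the total only if its position and substitution are new to that donor's founder lineage, across all three months. At 120 genomes and ordinary error rates, that should discard almost nothing real. Every genome still enters the denominator, and I will keep the sequencer booked until we have ten distinct events or exhaust the samples.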